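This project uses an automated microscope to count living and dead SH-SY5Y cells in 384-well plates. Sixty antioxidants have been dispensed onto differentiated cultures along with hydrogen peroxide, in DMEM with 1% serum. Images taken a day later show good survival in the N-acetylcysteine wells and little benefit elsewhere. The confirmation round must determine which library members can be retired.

**Rationale.** Repeating the original conditions could reproduce a misleading negative. Low-serum DMEM can conceal protection that appears in Neurobasal-based medium, and imaging cannot detect a rescue that never happens. N-acetylcysteine works in either, so it gives no warning. Medium will therefore be a design factor.

**Procedure.**

1. Cells will receive 10 µM retinoic acid for six days.
2. One day before dosing, half will enter serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27 and antibiotics. The rest will enter high-glucose DMEM with 1% serum. Neurobasal takes priority if capacity is short.
3. Peroxide will be titrated in each arm to find equally damaging doses. A shared dose may cause roughly twice the loss in Neurobasal, leaving more room for rescue.
4. Compound toxicity will be measured in every medium and differentiation state used.
5. Compounds and peroxide will be dispensed together for 24 hours, with small dilution steps to catch narrow protective windows. References will be 1 mM N-acetylcysteine and 5 µM carnosic acid, whose effect depends on medium.
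6. Companion plates will provide WST-1 and LDH readings, with cell-free interference controls.

**Analysis.** Within each medium, protection will be 100 × (compound with peroxide − peroxide alone) / (vehicle − peroxide alone), with confidence intervals across independent cultures. We will test the compound-by-medium interaction, because significance in just one arm does not establish a difference.

**Decisions.** Nothing will be retired on DMEM data alone. Those negatives will read "no protection detected in this medium at this injury level." Should carnosic acid fail in Neurobasal, we will check its stock and injury severity before accepting other failures.

**Limits.** Support comes from one laboratory and one responsive compound, and the cause is unknown. Neurobasal can also miss protectants and is not known to predict animal outcomes better. Conclusions will cover only these cells, media and insult.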